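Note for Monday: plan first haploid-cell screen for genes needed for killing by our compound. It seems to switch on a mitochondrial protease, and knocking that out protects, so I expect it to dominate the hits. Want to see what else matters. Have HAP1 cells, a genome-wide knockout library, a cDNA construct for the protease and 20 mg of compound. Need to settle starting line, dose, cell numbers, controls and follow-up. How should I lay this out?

I'll screen in HAP1 carrying extra, guide-resistant copies of the protease, so that no single knockout removes it, with plain HAP1 as a smaller comparison arm. That means silently recoding the cDNA at the library's guide sites, keeping the mitochondrial targeting sequence, and integrating two or more copies at modest expression. I'll check that growth is normal and that the line stays sensitive after knocking out the native gene. If that takes too long, plain HAP1 at a moderate dose is a sound fallback, since the protease accounts for only a few guides.

If the protease is an oligomer like ClpP, masking may be incomplete, because an in-frame edit in the native gene could make subunits that trap the good ones. That is uncertain in HAP1, so I'll also treat a pool edited with the library's protease guides and sequence any survivors. I'll blot with and without compound too, since the added copies must hold their own against native expression during treatment.

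First I'll check mycoplasma, Cas9 activity and ploidy, sorting for haploids if needed. Then I'll run dose curves at screening density on the parent, the engineered line and the protease knockout. I want one dose giving about 50% growth inhibition and another giving 80 to 90%, both sparing the knockout. Harsher selection would hide partial protection.

I'll transduce at an MOI of about 0.3 and keep 500 cells per guide throughout. For 80,000 guides, that means infecting about 150 million cells and carrying 40 million per replicate. After puromycin selection and seven to ten days for editing, I'll freeze a baseline pellet and split into DMSO and both doses, in at least duplicate, for about two weeks.

I need to budget compound before starting. Assuming a molecular weight of 500, 20 mg makes 40 litres at 1 micromolar but only 4 litres at 10. I'll reserve a quarter for follow-up and drop a dose if supplies are tight.

I'll compare treated with time-matched DMSO samples in MAGeCK, which matters because mitochondrial knockouts often grow slowly. Protease guides should enrich only in plain HAP1 if masking holds, and nontargeting guides provide the baseline.

For the top 20 or so hits, I'll use two fresh guides in competition assays, then cDNA rescue. Blotting for the protease and a substrate will separate effects on abundance or activation from downstream effects, and an unrelated mitochondrial poison will flag general resistance.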